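Interferon staining is meant to count the monkey blood cells that respond to inactivated virus. It detects only protein trapped by blocking secretion, so a block applied after a brief response has faded makes responsive cells look silent.

Induced gene deletion in mouse testes has a similar deadline. Sperm precursors that lose an essential protein die within days, leaving mostly cells that escaped deletion. Both late readings understate a passing event.

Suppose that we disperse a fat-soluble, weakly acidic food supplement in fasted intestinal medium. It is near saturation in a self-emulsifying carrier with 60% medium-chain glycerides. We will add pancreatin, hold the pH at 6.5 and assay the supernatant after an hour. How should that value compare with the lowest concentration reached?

One reading follows a long unwatched interval, during which a disturbance could come and go.

| Part | Blood | Testis | Digest |
|---|---|---|---|
| Start | Virus | Deletion | Enzyme |
| Early event | Interferon burst | Deficient cells | Possible drop |
| Eraser | Shutdown | Death | Drug-like recovery of solubility |

Expect the final value to overstate the minimum, although this needs checking for a supplement. Comparable drug formulations can peak during dispersion, fall within minutes of digestion as drug enters dense oil and precipitate, and then partly recover.

Sample just before adding enzyme and about 5 minutes afterwards, inhibiting lipase at once. Add 10, 15, 30 and 60 minutes in the first run. If the supplement behaves similarly, its lowest value should come early.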